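A tumour cell in a blood sample is recognised by the glow of antibodies bound to its cytokeratin. Directly labelled antibodies work well on cells packed with this protein, but miss most cells that have little. Validate your stain on a bright cell line and you will never notice the undercount.

Immunologists meet something similar with the protein LRRK2. Staining that reveals it in human cells can make normal mouse cells resemble those with the gene deleted, probably because mice have less of it. In each case, success with a generous signal lends false authority to a blank.

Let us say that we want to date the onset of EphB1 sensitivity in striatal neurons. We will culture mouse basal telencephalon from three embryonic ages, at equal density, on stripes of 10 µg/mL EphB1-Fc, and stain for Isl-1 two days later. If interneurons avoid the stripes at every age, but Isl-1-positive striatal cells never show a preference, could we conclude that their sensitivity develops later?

We would be letting one target vouch for the strength of a test on another. Wherever thresholds differ, the less sensitive target can yield background alone, however often you repeat the measurement. Our interneurons are the bright line, and the striatal neurons are the overlooked cells. Three ages could simply give three underdosed cultures, and we would date the onset too late.

The match has a limit. Those stains fail to report something present, whereas our neurons fail to stop, so it is the cue that must be strengthened. Embryonic striatal neurons can remain evenly spread on a coating that repels interneurons, yet accumulate on five times as much. Whether that holds at each age needs testing. At all three, compare 50 µg/mL EphB1-Fc plus 80 µg/mL clustering antibody with 10 plus 30, using matched Fc-only controls, before calling any age unresponsive.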